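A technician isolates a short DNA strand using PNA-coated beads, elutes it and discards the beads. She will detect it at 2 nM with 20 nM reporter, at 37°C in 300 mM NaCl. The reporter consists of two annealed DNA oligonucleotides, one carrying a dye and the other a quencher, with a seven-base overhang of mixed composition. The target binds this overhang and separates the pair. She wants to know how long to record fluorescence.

Keep the seven-base overhang and record for about ten minutes. Slow displacement, which calls for ten toehold bases and often tens of minutes, arises when DNA must be displaced from PNA. Here the PNA leaves with the beads and every reacting strand is DNA, so the usual plateau near six bases and 10⁶ M⁻¹s⁻¹ applies.

Each target consumed releases one dye. With excess reporter R, the target follows dT/dt = −kRT, so fractional signal is 1 − exp(−kRt). Reaching 90% takes 2.3/(kR), or roughly two minutes. Ten minutes leaves room for ordinary sequence variation.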